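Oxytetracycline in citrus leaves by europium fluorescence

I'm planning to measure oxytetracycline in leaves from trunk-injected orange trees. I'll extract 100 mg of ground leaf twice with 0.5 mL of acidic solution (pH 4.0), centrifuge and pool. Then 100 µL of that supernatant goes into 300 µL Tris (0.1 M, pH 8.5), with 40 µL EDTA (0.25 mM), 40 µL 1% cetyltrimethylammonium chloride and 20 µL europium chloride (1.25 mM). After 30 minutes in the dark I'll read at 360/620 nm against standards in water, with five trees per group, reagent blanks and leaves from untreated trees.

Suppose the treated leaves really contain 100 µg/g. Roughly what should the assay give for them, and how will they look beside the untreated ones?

Let's first follow the drug. At 100 µg/g, our 100 mg of leaf holds 10 µg, giving 10 µg/mL in the extract and 2 µg/mL, about 4 µM, in the assay. Europium is at 50 µM, which is ample in water.

Now suppose we get the wrong answer although the standards are linear and the blanks and untreated leaves read low. What went unchecked? None of those controls contains a known amount of oxytetracycline together with leaf extract. Untreated leaves reveal added background, but cannot reveal suppressed signal.

Is suppression likely? Citrus leaves are rich in flavonoids and other phenolics, and we have no cleanup step. Extracting even a few milligrams per gram gives roughly 100 to 500 µM in the assay, exceeding the europium and dwarfing the drug. At pH 8.5, many of these compounds ionise, absorb our 360 nm excitation light and bind europium. Leaf calcium and magnesium can also compete for the drug. A fivefold dilution is unlikely to escape these effects, and our water standards experience none of them.

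We might also suspect the extract's acidity, but 30 µmol of Tris should comfortably absorb the roughly one micromole of leaf acids in the aliquot.

So we should expect a result well below 100 µg/g, plausibly several-fold low or worse, with treated leaves reading only modestly above untreated ones and possibly overlapping them. The exact loss needs measuring, and subtracting the untreated signal will not repair it. We should spike untreated extract at 10 µg/mL and compare its increase in signal with the same spike in water. Then we should remove interferents, for example by polymeric reversed-phase solid-phase extraction, and use matrix-matched standards or standard addition. Leaves spiked before extraction will give us overall recovery.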